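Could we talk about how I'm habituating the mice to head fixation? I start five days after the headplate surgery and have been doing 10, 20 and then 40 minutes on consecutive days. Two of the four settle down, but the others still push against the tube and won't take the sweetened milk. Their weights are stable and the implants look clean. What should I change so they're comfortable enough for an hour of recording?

You're probably ramping up too fast for those two. Refusing milk usually means they're still stressed.

1. Give them two days off fixation, with handling, free tube exploration and milk in the home cage, so it's familiar.
2. Check their posture against the calm pair. A headplate slightly too high or a tight tube often causes pushing.
3. Once they drink in the tube, restart at 1 to 2 minutes, then 5, 10, 20, 30, 45 and 60, advancing only after a calm session with drinking.
4. Release during a quiet moment, but stop early for sustained struggling.

Allow about two weeks, adding the recording lights and sounds toward the end. If they haven't improved after a week, have the vet check for pain, then try a wheel, which some mice tolerate better.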